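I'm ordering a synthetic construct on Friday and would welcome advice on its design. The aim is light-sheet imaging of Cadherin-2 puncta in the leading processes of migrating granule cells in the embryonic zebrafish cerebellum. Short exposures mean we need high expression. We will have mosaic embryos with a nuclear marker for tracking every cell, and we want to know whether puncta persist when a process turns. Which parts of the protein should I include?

The customary way to make an adhesion protein harmless is to remove its binding region, but Cadherin-2 trimmed that way, with its tail intact, is a dominant negative. At high expression it keeps granule cells out of migrating chains. Full-length fusions may also arrest them, though that report is thinly supported.

Order Cadherin-2 without EC2–EC4, with mCherry substituted for the tail, and otherwise complete. This permits migration in bright cells. Nobody has established that either alteration works alone.

Heat-shock it on as migration begins. Using your nuclear tracks, ask whether bright cells leave, form chains and steer like adjacent non-expressers, and include dominant-negative embryos as a disrupted reference. A fast, elongated cell can still be wandering. If yours stray or stop, try reducing expression and compare again.

Add a membrane counterstain to recognize surface puncta, and verify both colocalization and co-immunoprecipitation with differently tagged intact cadherin. The puncta may not mirror native protein.

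Put both deletions in Friday's order, and analyze turns only after the neighbor comparison passes.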